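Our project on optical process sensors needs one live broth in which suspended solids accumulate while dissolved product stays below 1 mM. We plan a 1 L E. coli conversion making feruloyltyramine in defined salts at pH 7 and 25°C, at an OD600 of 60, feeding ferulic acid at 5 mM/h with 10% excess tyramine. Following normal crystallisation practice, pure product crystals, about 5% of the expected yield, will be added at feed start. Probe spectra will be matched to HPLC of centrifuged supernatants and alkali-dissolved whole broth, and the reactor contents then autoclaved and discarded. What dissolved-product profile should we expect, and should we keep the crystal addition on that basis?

Feruloyltyramine has a molecular mass of about 313, so full conversion of your feed makes roughly 1.6 g/L each hour. It is essentially uncharged at pH 7 and poorly water soluble. I would estimate a solubility of a few tenths of a millimolar, although that is not a measured value for your medium. Production would cross that level within minutes, and without seeds the broth could become strongly supersaturated before nucleating or separating as an oil.

The seeds could fail by dissolving first. Assuming a ten-hour feed, however, 5% of the yield is about 0.8 g, or 2.5 mmol. If solubility is below 1 mM, as your project requires anyway, most of that remains solid.

They might also offer too little surface. Taking 10 µm particles as an illustration, 0.8 g provides around 0.4 square metres. Diffusion could then carry the entire production with a concentration excess below 0.1 mM, and the faces would need to advance about a nanometre per second. That is plausible for a small organic molecule at moderate supersaturation. Adsorbed cell material could slow growth, but this would be no reason to remove the surface you are supplying, and the area increases as solids accumulate.

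The seeds do not compromise the measurements. They are a known amount of the same solid you want to detect, and whole-broth minus supernatant HPLC accounts for them. Cells trapped among crystals would matter for purification, but you are discarding the contents. The excess tyramine remains dissolved and is distinguishable by HPLC.

Expect a quick rise to saturation, perhaps a modest early overshoot, and then a plateau somewhat above solubility while solids increase nearly linearly for as long as conversion keeps pace. Staying below 1 mM is plausible but depends on my solubility and growth estimates, which your planned supernatant samples will test. Omitting the crystals would only increase the risk of exceeding that limit, so keep the addition and run as planned.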